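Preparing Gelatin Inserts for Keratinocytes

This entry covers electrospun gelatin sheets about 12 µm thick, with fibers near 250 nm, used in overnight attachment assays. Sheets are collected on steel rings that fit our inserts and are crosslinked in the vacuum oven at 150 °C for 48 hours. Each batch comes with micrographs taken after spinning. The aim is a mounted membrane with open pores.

Most people would simply treat the sheets on their rings, and that is correct here. Thin gelatin risks fusing when it is crosslinked in humid vapor over aqueous glutaraldehyde, which is when a thick, soluble polyvinylpyrrolidone backing is worth adding. A vacuum oven removes water, so that reason for a backing does not apply.

1. Keep the ringed sheets in a desiccator until treatment, because gelatin picks up moisture from room air.
2. Evacuate the oven before heating, so that the fibers are dry by the time they are hot.
3. Run the full cycle, since heat-driven crosslinks form slowly as water is removed.
4. Cool under vacuum and vent gently, because a rush of air can tear the sheets.
5. Image a spare and compare about 100 fiber diameters with the starting values to confirm that the structure is intact.
6. Mount each sheet by its ring, which provides the support needed for handling.
7. Soak one insert overnight in warm medium before seeding the batch, to verify that it lasts through the assay.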